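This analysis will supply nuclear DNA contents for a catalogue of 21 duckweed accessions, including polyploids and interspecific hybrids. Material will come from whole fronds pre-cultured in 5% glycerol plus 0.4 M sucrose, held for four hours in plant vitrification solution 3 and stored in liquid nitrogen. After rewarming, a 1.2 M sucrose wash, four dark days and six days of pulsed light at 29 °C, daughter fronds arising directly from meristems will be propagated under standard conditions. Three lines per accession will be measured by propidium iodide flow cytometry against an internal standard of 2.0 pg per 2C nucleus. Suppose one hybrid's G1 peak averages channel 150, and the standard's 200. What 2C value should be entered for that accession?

Because the plants will have passed through cryostorage, we have considered whether their DNA content could differ from that of the stored accession. Such changes are mainly associated with callus or prolonged dedifferentiated culture. Here, daughter fronds arise directly from existing meristems after brief osmotic treatment and storage that halts cell division. A shift large enough to measure is therefore unlikely, even in polyploids or hybrids, and a rare aberrant line would stand out among the three measured. Propidium iodide fluorescence is proportional to DNA content, so the G1 peak ratio can be read directly as (150 ÷ 200) × 2.0 pg. The accession will be entered as 2C = 1.5 pg.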